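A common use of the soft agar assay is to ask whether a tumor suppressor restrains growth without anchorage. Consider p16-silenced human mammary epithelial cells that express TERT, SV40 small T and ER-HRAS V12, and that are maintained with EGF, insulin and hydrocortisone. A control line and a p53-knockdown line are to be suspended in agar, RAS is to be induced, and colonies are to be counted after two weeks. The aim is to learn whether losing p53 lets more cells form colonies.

Leave out EGF, insulin and hydrocortisone for the first three days, while keeping serum in the cell layer and inducing the oncogene from the start. When all three supplements are present throughout, these cells form many colonies even with p53 intact. Knockdown then adds little, and p53 appears irrelevant. With the delay, expect fewer control colonies and substantially more from the knockdown line than from the control.

The procedure has five steps.

1. Prepare both lines, confirm knockdown by Western blot, and wash away the supplemented medium.
2. On a 2 ml base of 1% agar, plate 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Neither layer receives the three supplements.
3. Cover with 1 ml of DMEM containing 500 nM 4-hydroxytamoxifen, again without supplements.
4. Three days later, replace this overlay with DMEM containing 500 nM 4-hydroxytamoxifen, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone.
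5. Change the medium again after one week, and count at two weeks.

Abundant supplements probably relieve a stress that would otherwise engage p53. The delayed schedule works, although it has not been proven better side by side, and three days is a working duration that may not be the optimum. Check it before relying on it with other cells, serum-free medium, another induction system or only one supplement withheld. Where continuous supplements already separate the lines, keep them.

Before starting a screen or concluding that p53 has no effect, plate one batch of each line under both schedules on the same day, in triplicate. Separate runs can differ in cell batch or knockdown strength. If neither schedule separates the lines, examine p53 function, knockdown, oncogene induction and viability.

For the ordinary comparison, use the delay, and report an excess of knockdown colonies as p53 limiting colony formation after transient supplement withdrawal.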